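A damaged malaria parasite remains a countable spot inside a cultured liver cell until it is cleared away. Raise a drug to doses that harm the liver cells, and counts often climb again, possibly because clearance needs a healthy host. An effective compound then scores as a failure.

Yeast biologists meet something similar when they follow recycling of the endoplasmic reticulum through cleavage of a tagged protein. The chemical DTT stimulates recycling but probably slows cleavage, and so gets too little credit. In each assay, a step lies between the event and the number, and the treatment appears to disturb it.

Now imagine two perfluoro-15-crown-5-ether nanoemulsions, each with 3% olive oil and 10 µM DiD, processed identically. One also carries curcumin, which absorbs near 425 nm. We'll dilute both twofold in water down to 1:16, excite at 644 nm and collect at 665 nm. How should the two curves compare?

The one ingredient that differs is confined with the molecule we rely on for counting. If it changes that molecule's output, equal amounts will give unequal readings. Our intervening step, like clearance or cleavage, is emission from the dye. Impair it, and the loaded sample seems to hold fewer droplets. Put it on cells, and you might report reduced uptake.

Analogy can't tell you whether that happens. You have to know that curcumin does dim DiD here, so its curve should lie lower. The spectral gap rules out only direct absorption and resonance energy transfer, and the real mechanism remains unidentified. Nor should you count on dilution to close the gap, because water leaves the droplets largely intact.

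Yet DiR, just two carbons longer, appears unaffected, though the evidence is sparse. Make the same matched pair with DiR and read triplicates at 750/780 nm and fixed gain. At every dilution, calculate (loaded − blank)/(drug-free − blank), and adopt the dye if this equals 1 within the variation between independent batches.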